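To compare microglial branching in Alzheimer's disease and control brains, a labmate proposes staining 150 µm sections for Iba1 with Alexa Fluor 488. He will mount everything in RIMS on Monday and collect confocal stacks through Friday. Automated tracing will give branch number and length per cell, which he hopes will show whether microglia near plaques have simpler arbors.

The weak point is that a tip too dim to trace looks like a retracted branch. RIMS contributes to this because its iohexol lowers Alexa Fluor 488 fluorescence. Turning up the laser also brightens the autofluorescence of aged brain.

I would ask him to try OPTIClear, which still dims the dye but carries less iohexol. He needs 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine by weight per volume of aqueous solution, adjusted with HCl to pH 7–8. Sections incubate for six hours or longer at 37 °C and are mounted in it.

He should image surplus sections in buffer, split them between the media and hold the settings constant. Tip signal over background should be measured at both faces, after equilibration and especially on Friday. The media start out looking comparable, and OPTIClear's seeming edge after three days has yet to be quantified.

If tips are more distinct in OPTIClear, he should use it for both groups. If RIMS equals it, he should proceed with RIMS.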